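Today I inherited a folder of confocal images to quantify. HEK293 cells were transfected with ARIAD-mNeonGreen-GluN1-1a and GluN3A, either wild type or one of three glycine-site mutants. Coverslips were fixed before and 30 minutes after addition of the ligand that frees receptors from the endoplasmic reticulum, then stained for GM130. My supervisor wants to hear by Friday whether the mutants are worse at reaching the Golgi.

Can these images answer that? They could mislead me with GluN1/GluN2A, which can surface without visibly pooling in the Golgi and then needs surface staining. But my partner subunit is GluN3A, and those receptors do pool there by 30 minutes. Ordinary colocalization fits.

For each cell, I'll divide mean green intensity within the GM130 mask by the mean outside it, then compare each mutant's increase from time zero with wild type's. Labs don't all see the same subunit pattern, so I'll process wild type first and confirm its rise.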